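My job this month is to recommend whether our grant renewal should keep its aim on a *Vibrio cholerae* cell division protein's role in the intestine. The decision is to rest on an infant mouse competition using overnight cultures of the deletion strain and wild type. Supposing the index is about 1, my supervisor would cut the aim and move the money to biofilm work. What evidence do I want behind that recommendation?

I cannot cut an aim on overnight cultures alone. In these mice, a *V. cholerae* shape mutant can seem almost fully fit from stationary phase and still lose about 50-fold when dosed during growth. I need a second group given a 1:1 mixture of strains harvested at an OD600 of 0.2 to 0.3 and diluted 1:100. I will normalize each group's output ratios to its own input and compare the indices by Mann-Whitney U test. My recommendation is to fund that group now and keep the aim unless both geometric means are near 1.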